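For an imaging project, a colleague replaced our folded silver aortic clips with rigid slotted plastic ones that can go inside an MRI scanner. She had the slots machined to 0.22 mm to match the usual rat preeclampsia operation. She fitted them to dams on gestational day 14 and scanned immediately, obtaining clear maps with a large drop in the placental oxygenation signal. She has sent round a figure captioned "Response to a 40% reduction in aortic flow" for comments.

The caption is unsupported and probably understates the restriction badly. A conventional clip with this opening removes upward of four fifths of distal aortic flow straight away, and making it from plastic gives no reason to expect a mild effect. The often quoted 40% does not apply to aortic flow at placement, which is when she scanned. She should label the existing maps as a presumed severe restriction with flow unmeasured.

To get the intended condition, she should have slots cut at 0.38, 0.43 and 0.48 mm and begin with 0.43 mm. That estimate comes from older work, and a new clip design needs its own calibration anyway.

On the bench, she should give pilot dams a transit-time probe distal to the clip position, between the renal arteries and iliac bifurcation. Keeping anesthesia unchanged, she should collect ten minutes of baseline and five minutes with the clip on. Each dam's reduction is 100 × (1 − flow with clip / baseline flow). Flow changes nonlinearly with slot width, so she should enlarge it slightly for an overshoot or reduce it slightly for an undershoot. Scanning can resume once she reaches 35–40%.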